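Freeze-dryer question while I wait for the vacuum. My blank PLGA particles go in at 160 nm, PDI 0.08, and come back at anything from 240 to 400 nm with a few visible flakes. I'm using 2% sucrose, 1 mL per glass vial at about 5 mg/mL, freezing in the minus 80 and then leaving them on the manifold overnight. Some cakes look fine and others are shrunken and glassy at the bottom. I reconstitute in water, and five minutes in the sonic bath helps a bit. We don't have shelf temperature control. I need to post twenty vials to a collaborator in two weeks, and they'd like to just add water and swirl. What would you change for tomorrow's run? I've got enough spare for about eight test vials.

I'd raise the sucrose to 10% and halve the fill to 0.5 mL. The shrunken, glassy bottoms point to collapse or melting during drying, and 2% sugar may also be too little to keep the particles apart. Sucrose collapses at about minus 32 °C, so extra sugar needs to go with better drying.

For tomorrow, I'd run these in duplicate, all at 0.5 mL and your usual particle concentration:

- Use 5% sucrose, which dries more easily.
- Use 10% sucrose for greater protection.
- Use 10% trehalose, which tolerates warmth better once dry and so suits posting.
- Use 10% trehalose frozen in liquid nitrogen, if available, to test faster freezing.

Freeze the others for at least three hours at minus 80, tilted to give a thin layer. Have the condenser cold and the vacuum ready, carry the vials on dry ice, and attach them quickly, letting the pressure recover between additions. Aim for about 0.1 mbar or lower. Insulate the vials or flask from room heat initially, then uncover them and allow 36 to 48 hours in total.

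Before loading, freeze and thaw about 50 µL of each formulation, plus your current one, and run DLS. Growth after thawing means freezing is responsible, so you need more sugar or faster cooling. Growth only after drying points to the drying step, and if cakes still collapse, check for leaks or borrow a shelf dryer. If good cakes still give flakes, try adding 0.1 to 0.5% poloxamer 188 or PVA, provided your collaborator can accept it.

Judge the vials by adding 0.5 mL water, waiting a few minutes and swirling, without sonication. I'd accept no flakes, a size below about 190 nm and PDI below 0.15. Repeat the winner this week, then post it tightly sealed with desiccant, remembering that each vial now holds half as much. If nothing passes, ship a suspension that survived thawing on dry ice.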